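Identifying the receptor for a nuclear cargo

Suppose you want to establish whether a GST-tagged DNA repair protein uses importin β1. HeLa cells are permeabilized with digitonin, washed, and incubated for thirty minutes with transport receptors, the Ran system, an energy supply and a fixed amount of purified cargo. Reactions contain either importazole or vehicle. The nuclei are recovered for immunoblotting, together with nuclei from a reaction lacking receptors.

Before interpreting a weaker nuclear band, consider where the cargo comes from. In living, transiently transfected cells, importazole can reduce the overall level of the expressed protein within three hours. Nuclear loss must then exceed the general decline, estimated with a similarly tagged non-nuclear protein. Reports of this decline are limited and inconsistent, so anyone using transfected cells should examine total lysate for each construct.

Here, the cargo is pipetted into every reaction in equal amounts. Nothing has to be transcribed or translated, and the direct comparison of nuclear signals is appropriate.

1. Confirm that the nuclei exclude a large fluorescent dextran. A damaged envelope would admit cargo without transport.
2. Stop all reactions at the same time with cold buffer, and wash the nuclei identically to remove free cargo.
3. Load equal numbers of nuclei and probe for GST and lamin, keeping the exposures within the linear range.
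4. Divide each GST signal by its lamin signal to obtain N. This corrects for differences in nuclear recovery.
5. Take N from the reaction without receptors as the background, B. Make sure that the vehicle reaction lies well above it, since otherwise there is little receptor-dependent uptake to inhibit.
6. Calculate the fraction of import remaining as (N_drug − B)/(N_vehicle − B). A value near one indicates little inhibition, while a value near zero indicates an almost complete block.
7. Repeat with at least three independent cell preparations, and report the individual values with their mean and spread.
8. Examine parallel samples by immunofluorescence, because a blot cannot distinguish imported cargo from cargo docked at the nuclear rim.

A reproducible reduction can be taken at face value as impaired import, supporting a role for importin β1. No correction for expression is required.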